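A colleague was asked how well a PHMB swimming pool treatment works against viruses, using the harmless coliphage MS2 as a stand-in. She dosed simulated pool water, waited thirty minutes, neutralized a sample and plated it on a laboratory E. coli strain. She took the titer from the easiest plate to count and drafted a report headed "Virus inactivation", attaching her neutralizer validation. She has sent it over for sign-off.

Review: The heading claims more than one plate can support. PHMB can make undamaged phages stick together, and a group of a hundred would register as one survivor. The attached validation does not address this, because it never puts phage in active PHMB. How much this affects MS2 in this water is unknown to us and needs checking.

Please run three independent repeats with untreated controls, sampling before dosing and at 2, 10, 20 and 30 minutes. Neutralize immediately, handle samples identically and plate successive tenfold dilutions through and beyond the expected blank. Tabulate a titer for every dilution. The warning signs are counts that fail to fall tenfold and titers that climb back by more than the controls vary.

If either keeps appearing, withdraw the figure, state that aggregation is suspected and present the highest well-supported thirty-minute titer as a floor on survival. Otherwise, give log₁₀(control ÷ treated) under the heading "Reduction in plaque-forming units". Before claiming destruction, compare treated and untreated particles by electron microscopy.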